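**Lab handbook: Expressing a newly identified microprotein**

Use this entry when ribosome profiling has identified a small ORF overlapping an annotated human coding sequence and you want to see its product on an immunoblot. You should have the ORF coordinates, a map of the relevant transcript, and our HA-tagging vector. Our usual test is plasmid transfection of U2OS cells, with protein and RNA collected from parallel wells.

1. **Clone three versions.** Prepare the ORF with only its Kozak context, with its complete native leader, and with that leader's AUGs mutated. This step matters most, because ribosomes may bypass the minimal construct's start and make nothing detectable. Distant native sequence can more than repay the cost of its AUGs.

2. **Compare protein and mRNA after plasmid transfection.** Other formats can mislead, since the leader's benefit may weaken with transfected RNA and become a penalty in extracts. Use cell-free product as a size marker.

3. **Check for skipping.** Tag the product of a downstream AUG in another frame, keeping all 3′ sequences identical. More of that product and less microprotein, at similar mRNA levels, suggests leaky scanning.

4. **Mutate the microprotein's start codon.** A correctly assigned band should disappear.

5. **Choose by purpose.** The intact leader preserves regulation, while removing its repressive AUGs may improve yield.

Support for this effect is limited, and many small ORFs express well alone. Nevertheless, finish the comparison before recording any candidate as unstable or untranslated.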